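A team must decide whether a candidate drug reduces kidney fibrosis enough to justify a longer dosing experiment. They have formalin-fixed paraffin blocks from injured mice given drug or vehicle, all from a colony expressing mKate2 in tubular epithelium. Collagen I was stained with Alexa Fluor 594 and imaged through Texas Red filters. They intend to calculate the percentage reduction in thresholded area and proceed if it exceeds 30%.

The decision depends on what makes a pixel pass the threshold.

First, consider the sources of light. Native mKate2 can outlast formalin, embedding and dewaxing, and shine without retrieval or antibodies. It absorbs near 588 nm and emits near 633 nm, against 590 and 617 nm for the dye. The camera therefore records both together.

Next, let C be the collagen area, R the reporter area above threshold, and O their overlap. Neglecting autofluorescence, the measured area is:

M = C + R − O.

Since O cannot exceed R, the excess E = R − O can only enlarge M. With d for drug and v for vehicle:

Apparent reduction = 1 − (Cd + Ed)/(Cv + Ev).

Suppose, purely for arithmetic, that collagen halves from 20% to 10%, while tubules add 30 percentage points to each group. The apparent reduction is 1 − 40/50, or 20%, and a useful drug is rejected. If the drug also preserves tubules, it could even seem harmful.

One channel cannot reveal C and E separately, so E must be brought near zero at the bench.

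1. Dewax and rehydrate spare sections from both groups, apply DAPI alone, and capture all candidate channels.
2. Image reporter-negative kidneys with equivalent injury, dosing and processing at unchanged exposure and display settings. Surplus tubular fluorescence identifies mKate2. This is necessary because survival rests on qualitative airway observations and is only plausible in kidney.
3. Unless the controls clear the original channel, stain collagen on unused sections with Alexa Fluor 647 and excite near 640 nm. Masking tubules risks deleting the collagen beside them.
4. Establish the threshold from the controls, requiring R to be almost zero in the new channel. Validate the stain on reporter-negative kidney.
5. Now that M approximates C, compute 1 − Md/Mv from the group means and apply the 30% rule.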